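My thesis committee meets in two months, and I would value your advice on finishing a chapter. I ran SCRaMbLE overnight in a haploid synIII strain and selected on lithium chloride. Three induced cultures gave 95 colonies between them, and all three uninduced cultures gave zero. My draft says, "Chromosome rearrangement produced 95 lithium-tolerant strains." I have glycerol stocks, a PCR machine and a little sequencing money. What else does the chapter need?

It needs genotypes, because your sentence claims more than the plates show. Three zeros make it convincing that growth depends on induction. They cannot tell you how many induced survivors recombined. Recombination is often harmful, so cells that avoid it, for example through mutated Cre, are favored. Counting every colony could overstate the number roughly two- to fourfold. That range is poorly established, and nobody has explained why unrearranged colonies would need induction. Write "95 candidates" and proceed in this order.

1. Draw isolates at random from all three cultures. Compare them with the parent by PCR using primers on either side of loxPsym sites, as inversions may be the commonest event.

2. Spend some sequencing money on PCR-negative isolates, looking for split reads and coverage changes.

3. Report p + (1 − p)q as the rearranged fraction. Here p is the share positive by PCR, and q is the share of sequenced negatives carrying a rearrangement. Include both sets of counts, and acknowledge that a few genomes leave q very uncertain.

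4. Build a reporter strain for a repeat. One promoter and start codon should lead into a segment bounded by oppositely oriented wild-type loxP sites, holding convergent URA3 and LEU2 with no start codons. Cre activity then leaves an inherited switch from Ura+ to Leu+.

5. Set the induction length from a time course of switching and survival.

6. Select on plates that both lack leucine and contain just enough lithium to prevent parental growth. This is the main improvement to your design. The few survivors should be strongly enriched for rearrangements, which you can verify with steps 1 to 3.

7. To justify "produced," backcross to wild type and see which synthetic PCR tags travel with tolerance. Seek junctions shared across your cultures and reconstruct one in the parent. Measure adjacent transcripts too, since an inversion can suppress an intact gene by separating it from its 3′ untranslated region.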